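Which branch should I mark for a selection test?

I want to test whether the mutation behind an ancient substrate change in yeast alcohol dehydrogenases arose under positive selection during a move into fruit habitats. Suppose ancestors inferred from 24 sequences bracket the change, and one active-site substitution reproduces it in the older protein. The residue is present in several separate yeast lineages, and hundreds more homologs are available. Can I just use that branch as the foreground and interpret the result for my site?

A quick test could tie your mutation to an ecological event that happened long before the mutation existed. Your foreground choice assumes a date, and the assay doesn't provide one.

The precedent comes from plant salicylic acid methyltransferases, where H150M can switch an ancestor's function yet lose its place on the shift's branch in a better-sampled reconstruction. Seeing the same shift in both versions, or getting the mutation to work in both, doesn't confirm its timing. Later convergent gains being collapsed into one is the leading explanation, but the alignment, tree or model could also be at fault. Whether your yeast enzymes behave this way is an open question, so spend the hours to days needed to check.

1. Most importantly, bring in all those homologs, plus any from transcriptomes, and reconstruct with your settings untouched.
2. At each end of the proposed foreground branch, record the posterior probabilities of the residues at your site. Tally the independent appearances of the derived residue.
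3. Redo this for your starting 24 and several random subsets, watching whether the gain moves with sampling.
4. Repeat under a different credible tree or model.

If the gain relocates, a reasonable way forward is to rebuild both ancestors from the expanded data and draw up a new, still inferred, list of changes. Assay first those conserved in most descendants and within 10 Å of the substrate. This may reduce bench work, although its support in the methyltransferases rests mostly on one replacement, and it neither covers distant contributors nor establishes timing.

If your substitution holds its branch with a single origin, treat it as a likely cause and run the selection test as planned. If it lands later, describe it as merely sufficient and test the revised candidates before linking any site to the habitat change. If no placement is stable, report unresolved timing and leave that link out.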